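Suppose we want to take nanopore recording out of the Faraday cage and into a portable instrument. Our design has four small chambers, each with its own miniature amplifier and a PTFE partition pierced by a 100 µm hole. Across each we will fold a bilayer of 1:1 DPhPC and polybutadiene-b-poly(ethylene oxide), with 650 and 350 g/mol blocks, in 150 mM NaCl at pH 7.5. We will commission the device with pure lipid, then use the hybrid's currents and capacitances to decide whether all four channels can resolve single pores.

A hurried test might convince you that the polymer is unsuitable for the device, when the trouble is the oil you painted on the partitions. Commission with hexadecane/silicone oil and pure DPhPC will seal. Carry that oil over to this blend and it will leak. We have changed the electronics and the housing, remember, but the membrane, aperture and buffer are the very ones for which this behavior is known.

So give each hole one drop of 4% v/v hexadecane in pentane, with no silicone oil at all. As a precaution, do it on partitions and chambers free of silicone residue. Wait about two minutes, then fold the bilayers from the equal-weight blend at 5 mg/mL in pentane. Before any pores go in, check each channel for a leak below roughly 0.1 nS, and read its capacitance to be sure you are not measuring an oil plug.

Is silicone the culprit? Possibly, but the mixture may just supply too little hexadecane. You can build the instrument without settling that, so write 4% hexadecane alone into its operating instructions.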